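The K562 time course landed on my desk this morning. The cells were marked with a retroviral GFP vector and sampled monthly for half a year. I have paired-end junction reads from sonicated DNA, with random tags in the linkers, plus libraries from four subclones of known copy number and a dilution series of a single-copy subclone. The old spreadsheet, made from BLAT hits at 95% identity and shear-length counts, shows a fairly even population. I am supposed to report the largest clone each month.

I must remap without the whole-read identity cutoff before believing that evenness. A clone's reads all cover one flank, so a local mismatch with the reference can erase even the biggest clone.

I will save the linker tags, trim, and align with BWA-MEM. I will require three exact genomic bases at the junction, at least 60 aligned bases, and high mapping quality in repeats. Ambiguous hits stay separate, and positions within about seven bases get merged.

Each site's share will be its distinct tags divided by the sum across sites. Big clones run out of shear lengths, which flattens the distribution even after correction, so I will compare tag, read and length fractions for the leaders.

These failures are documented in only one line, so my controls must decide. Each subclone with k copies should show k major sites near 1/k. I will choose thresholds by mean squared error on the subclones and dilutions, look for missing sites individually, and then hold the settings constant for all six months.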